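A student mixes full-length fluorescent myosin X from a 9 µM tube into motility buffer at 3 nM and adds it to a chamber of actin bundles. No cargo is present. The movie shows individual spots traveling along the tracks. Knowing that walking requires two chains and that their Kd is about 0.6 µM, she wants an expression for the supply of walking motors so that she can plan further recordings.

Load immediately after each dilution, keeping the stock concentrated until then. The reason follows from the kinetics.

Dimers obey dD/dt = k_on·M² − k_off·D, where M is monomer concentration. Dilution cuts the first term 3,000 times more than the second, leaving mainly exponential decay. The paired fraction therefore relaxes from its stock value toward its nanomolar equilibrium:

f(t) ≈ 0.01 + (0.83 − 0.01)exp(−k_off·t).

An equilibrium calculation captures only the final 1%. Runs scale with f times the active share, so partial autoinhibition still permits them. Kd does not fix k_off, and slow decay remains unproven, so count runs over time.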